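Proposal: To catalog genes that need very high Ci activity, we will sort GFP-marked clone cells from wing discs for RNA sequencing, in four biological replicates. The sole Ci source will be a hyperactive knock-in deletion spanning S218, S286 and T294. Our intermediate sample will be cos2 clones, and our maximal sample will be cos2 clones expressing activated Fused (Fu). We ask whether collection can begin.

Review: The design stacks three activating changes and assumes that they add up. That is unsafe when one change removes sites through which another acts, and the third removes a protein involved in that step. An input that activates alongside either of the other changes may stop doing so alongside both.

Here the deletion removes Fu sites, and the clones lack Cos2. Your maximal sample will probably be no more active than the intermediate one, and may be less so. Genes that need the most Ci could be missed or scored as repressed.

Without Cos2, activated Fu strongly stimulates Ci with intact sites, but does not stimulate, and often inhibits, variants missing a cluster. Hyperactive deletions are no exception, even those that respond strongly with Cos2 present. The evidence is limited and the cause unknown. Before sorting, measure ptc-lacZ in both genotypes against wild-type borders, and score anterior Engrailed, since the reporter can saturate. Include dose-matched wild-type Ci, which Fu should roughly double in cos2 clones. Assign sample labels from those measurements, and use the wild-type pair if you need Fu to supply the increase.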